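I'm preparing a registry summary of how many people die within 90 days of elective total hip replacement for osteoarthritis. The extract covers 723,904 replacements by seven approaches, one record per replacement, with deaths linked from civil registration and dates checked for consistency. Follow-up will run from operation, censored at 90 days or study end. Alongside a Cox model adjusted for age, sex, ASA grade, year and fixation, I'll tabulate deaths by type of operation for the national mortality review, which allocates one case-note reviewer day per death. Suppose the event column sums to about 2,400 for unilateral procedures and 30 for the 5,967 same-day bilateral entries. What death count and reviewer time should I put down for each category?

Summing an event column works for data in which each row is one person who can die once. Your rows are hips. Someone who has both replaced on the same day contributes two rows, and civil registration links the same death to both. Date checks will pass because both records are correct.

In the Cox model this matters little, since bilateral entries are under 1% of records and about 15 surplus events among 2,430 will barely move the comparison of approaches. Within the bilateral category, though, essentially every death is duplicated. The 5,967 entries represent about 2,980 people, and the 30 events about 15 deaths. The risk remains about 0.5% because numerator and denominator both halve, but reviewer time depends on the count. The odd total shows that at least one entry lacks its partner, perhaps because that hip was excluded, so the exact figure could be slightly above 15.

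Unilateral deaths are duplicated only if someone had two separate operations and died within 90 days of both. Such closely staged operations are uncommon and usually offered to fitter patients, so this should remove only a handful from 2,400.

Put down about 2,400 deaths and 2,400 reviewer days for unilateral procedures, and about 15 deaths and 15 reviewer days for same-day bilateral procedures, roughly 2,415 in all. Before submitting, count distinct deceased patient identifiers to fix the exact numbers, assigning any staged case to the most recent operation.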